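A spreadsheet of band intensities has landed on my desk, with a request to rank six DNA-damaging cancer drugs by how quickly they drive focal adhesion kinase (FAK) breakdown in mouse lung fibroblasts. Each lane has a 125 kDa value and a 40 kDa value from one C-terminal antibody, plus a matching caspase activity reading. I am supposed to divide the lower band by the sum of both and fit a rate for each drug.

That fraction measures conversion only if the upper protein supplies the lower one. Damaged cells can newly transcribe FRNK, FAK's 40 kDa C-terminal relative, while disposing of FAK separately. My ranking could therefore reflect gene induction, however high the caspase readings are.

Before fitting, I will request the same treatments in fibroblasts that lack full-length FAK but retain FRNK's promoter and exons. Any lower band that appears there was made without the parent, and I will then drop the fraction. For now, I will normalize each band to total protein and plot them separately.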